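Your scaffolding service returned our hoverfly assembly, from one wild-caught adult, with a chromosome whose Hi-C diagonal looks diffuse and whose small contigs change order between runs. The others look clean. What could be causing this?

Most likely it's the X and your fly was male. A single copy gives roughly half the reads, and fly sex chromosomes are often repeat-rich, leaving small contigs with too few unique contacts to order reliably.

The quickest check is to map the assembly reads back and compare depth and heterozygosity with the clean chromosomes. Half depth with almost no heterozygous SNPs indicates a single-copy sex chromosome. Check any specimen photos too, since males' eyes meet on top in most hoverflies.

Half depth with duplicated BUSCOs or contigs that align to one another instead suggests retained haplotypes, common in wild insects. Run purge_dups and rescaffold, checking that it keeps genuine X and Y contigs. Normal or high depth with poor mapping quality points to repeats, where longer reads help most. Normal depth with a bow-tie pattern off the diagonal suggests a heterozygous inversion, best handled by scaffolding each haplotype separately.

If it is the X, rescaffold its contigs alone using uniquely mapped pairs, then curate in Juicebox or PretextView at 100–250 kb resolution. Leave contigs that still move as assigned to the chromosome but unlocalized, which is fine for most gene-level work. If you need their exact order, sequence the library more deeply if duplication is low, or make Hi-C from a female.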